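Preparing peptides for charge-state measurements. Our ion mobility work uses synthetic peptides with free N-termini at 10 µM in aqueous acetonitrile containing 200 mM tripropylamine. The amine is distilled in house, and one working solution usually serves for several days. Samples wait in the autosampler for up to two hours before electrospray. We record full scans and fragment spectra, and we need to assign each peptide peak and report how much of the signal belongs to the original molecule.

Distillation does not ensure an inert reagent. Tripropylamine can carry propionaldehyde, which forms Schiff bases with N-termini.

1. Make the working solution daily, because aldehyde can accumulate in wet amine.
2. Add n-propylamine to 14–18 mM, which is 7–9 mol% of the tripropylamine. Wait 20 minutes at room temperature before adding peptide, so that the primary amine traps the aldehyde first. This is the most important step.
3. Look for the parent and a species 40.031 Da heavier, which lies 20.016 higher in m/z at charge two. Overlooking it inflates the unmodified share.
4. Confirm the accurate mass and fragment the ion. An N-terminal adduct shifts the b ions and leaves the y ions alone.
5. Compare no amine, untreated amine and pretreated amine. Only the untreated reagent should give the adduct.
6. Measure the abundance instead of assuming it. A rough aldehyde fraction of 0.05–0.07% implies 100–140 µM here, well above the peptide concentration, but this does not predict yield. Evidence comes mainly from molar amine, and yields at our concentration may be small.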